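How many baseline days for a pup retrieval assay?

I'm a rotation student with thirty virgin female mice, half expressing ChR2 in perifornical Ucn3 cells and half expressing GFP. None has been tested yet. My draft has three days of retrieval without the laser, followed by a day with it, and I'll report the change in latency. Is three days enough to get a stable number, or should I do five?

Use none. A virgin learns to parent during the test, and just one laser-free first encounter can make her care resistant to stimulating these cells. Your stable baseline could leave you with no effect to measure.

Habituate to the room and patch cord only, with no retriever screening. Then run ON, OFF, ON, say on consecutive days, with identical light in the GFP mice. Don't counterbalance, as that starts half of them unstimulated.

Each time, put two pups aged one to four days opposite the nest and remove them five minutes after first snout contact, or instantly if one is bitten. Record retrievals, latency, nest time with pups and investigation bout length, censoring latency for non-retrievers.

Your test is the group-by-session interaction. GFP mice should get better with practice, while ChR2 mice should slip mainly in the second ON session, so keep going if day one shows little. Also compare groups on the OFF day for lingering suppression.

Support for the order effect is slim. With spare mice, you could check it by piloting both orders.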